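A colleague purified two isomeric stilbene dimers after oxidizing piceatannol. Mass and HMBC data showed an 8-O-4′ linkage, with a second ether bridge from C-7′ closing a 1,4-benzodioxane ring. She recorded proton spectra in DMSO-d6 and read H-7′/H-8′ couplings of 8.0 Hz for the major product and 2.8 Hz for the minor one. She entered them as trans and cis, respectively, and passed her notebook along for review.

Her assignments stand. Couplings lose their diagnostic value in DMSO-d6 when an 8-O-4′ stilbene dimer is acyclic, probably because rotation about C-7′–C-8′ averages both isomers to around 6 Hz. In her products that bond belongs to a ring and cannot rotate freely, so the normal dependence on dihedral angle applies. A value near 8 Hz indicates the nearly diaxial protons of a trans benzodioxane, while one near 3 Hz indicates cis. She can write up both relative configurations directly from these couplings.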